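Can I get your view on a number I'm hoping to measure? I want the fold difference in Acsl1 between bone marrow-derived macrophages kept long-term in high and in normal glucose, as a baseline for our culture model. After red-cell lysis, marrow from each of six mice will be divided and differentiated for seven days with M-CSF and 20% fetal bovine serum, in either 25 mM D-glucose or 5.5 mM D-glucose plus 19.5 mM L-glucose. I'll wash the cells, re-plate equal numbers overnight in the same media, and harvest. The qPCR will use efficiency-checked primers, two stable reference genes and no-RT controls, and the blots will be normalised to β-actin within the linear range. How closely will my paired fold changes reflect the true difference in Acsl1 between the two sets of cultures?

I'll start with what produces each signal. The qPCR responds to Acsl1 cDNA relative to the references. Genomic DNA, unequal efficiency and shifting references could distort that, but all three are covered. Neither sugar should reach the reaction after washing and extraction, so identical expression would give ratios scattered around one.

The blot responds to whatever the antibody binds near 75–80 kDa, where other ACSL isoforms also run. A constant cross-reacting signal would compress the difference: if it equalled the baseline Acsl1 signal, a true doubling would read as 1.5-fold. That is unlikely with an isoform-validated antibody. Actin would likewise need a consistent shift of tens of percent to matter, which I wouldn't expect in osmotically matched macrophages from the same marrow.

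I also wonder whether the normal-glucose cultures will run low on sugar between feeds. They could, and a glucose reading on spent medium would tell me how to describe that condition. But any resulting change in Acsl1 would be a real difference between these cultures, which is what you are measuring. Re-plating in the same media also preserves the contrast up to harvest.

So I'd expect your paired fold changes to reflect the true difference well, with no substantial built-in bias. As rough estimates, the geometric mean across six mice should land within 15–25% for mRNA and 20–30% for protein. A doubling should be clear, while 1.2-fold may not be. I'd report transcript and protein separately, since they can truly differ.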